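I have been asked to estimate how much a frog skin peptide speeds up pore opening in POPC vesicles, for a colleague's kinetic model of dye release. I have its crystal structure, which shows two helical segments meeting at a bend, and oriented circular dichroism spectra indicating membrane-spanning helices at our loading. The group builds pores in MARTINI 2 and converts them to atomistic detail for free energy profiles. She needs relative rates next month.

Her rates depend exponentially on my free energies, with about 6 kJ/mol making a factor of ten. My biggest decision is therefore the secondary structure assignment. The spectra describe the state I want, so I will mark every residue as helical.

Copying the crystal's bend would remove helical dihedral restraints there, letting peptides fold into the pore as U shapes. These support it poorly and can take microseconds to straighten, so they would survive my atomistic windows. I could be tens of kJ/mol too high with a profile that looks converged. A continuous helix can still bend once it is atomistic and unrestrained.

I will define ξ as the smoothed fraction of slices in a transmembrane cylinder containing water or phosphates. Slices will be 0.2 nm thick in MARTINI and 0.1 nm atomistically, with their number chosen so that flat, bare POPC gives about 0.2.

After adsorbing peptides on one leaflet, I will pull to 0.7 over 50 ns at 30,000 kJ/mol and hold for 5 µs. If none lines the defect, I will restart with a target 0.025 higher. Then I will advance to 1 in steps of about 0.1, holding each for 500 ns.

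I need windows every 0.05 up to 0.7 and every 0.025 beyond, each equilibrated for 500 ns before backmapping. Atomistic runs will last about 50 ns, at 5,000 kJ/mol through 0.7 and 10,000 above. I will drop the first 10 ns and apply weighted histogram analysis, repeating everything for three replicas and a bare control.

Before passing on numbers, I will count spanning and U-shaped peptides on both sides of backmapping, confirm that tilts settle, and look for flattening where lining begins. Other labs report mixed results, and these energies lack experimental validation, so I will check a hinged preparation if time allows and give her its result separately.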